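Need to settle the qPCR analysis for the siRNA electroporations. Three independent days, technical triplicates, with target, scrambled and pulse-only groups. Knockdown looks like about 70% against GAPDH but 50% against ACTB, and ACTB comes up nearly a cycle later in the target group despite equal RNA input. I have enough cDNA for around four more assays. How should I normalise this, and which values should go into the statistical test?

Spend the remaining cDNA on more reference genes before settling on a figure. ACTB is the likelier culprit: its shift at equal input would explain essentially the whole gap between 50% and 70%. If GAPDH's raw Cq is steady across groups, 70% is probably nearer the truth.

Run three references from unrelated pathways, such as TBP, HPRT1 and RPLP0, on all nine samples, keeping the fourth assay for a repeat. Check for single melt peaks and efficiencies of about 90 to 110%. Choose the two or three most stable, including GAPDH if it qualifies, and average their Cq values, which is equivalent to taking the geometric mean of their quantities. If the new references all shift with ACTB, suspect RNA quality or reverse transcription, and GAPDH becomes the outlier.

Average the technical triplicates, then calculate ΔCq as target minus mean reference. Test those ΔCq values, with n = 3, using a paired t-test of target against scrambled, matched by day. Pulse-only checks for effects of the scrambled siRNA; to test all three groups, use ANOVA with day as a block and Dunnett's comparisons against scrambled.

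Convert the mean ΔΔCq and its confidence limits to knockdown as 100 × (1 − 2^(−ΔΔCq)), and plot all three days. Report the ACTB shift too, since it could be a real or off-target effect.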